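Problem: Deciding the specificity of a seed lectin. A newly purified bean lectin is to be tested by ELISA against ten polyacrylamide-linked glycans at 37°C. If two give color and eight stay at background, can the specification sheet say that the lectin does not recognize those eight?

Action: Hold that statement. Norovirus-like particles can bind a glycan on albumin yet miss it on polyacrylamide and, in a few experiments, bind weakly at 4°C to glycans negative at 37°C. For your lectin, assume neither that the carriers are equivalent nor that albumin is better. Run the panel on both, repeat negatives with 4°C incubations, and compare the pattern with binding to phenotyped saliva coated at 1:1,000. List hits with their carrier and temperature, and list remaining blanks as "no binding detected," naming the conjugates and temperatures used.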